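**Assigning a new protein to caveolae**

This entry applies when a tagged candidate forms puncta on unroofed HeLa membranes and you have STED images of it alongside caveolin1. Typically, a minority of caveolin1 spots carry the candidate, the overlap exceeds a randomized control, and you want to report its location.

1. Stain clathrin, caveolin1, and the candidate together. Caveolae often touch clathrin coats, creating overlap that randomization and uniform membrane controls cannot exclude.
2. Score every caveola for signal within about 75 nm of its center, recording its distance from clathrin. Pooled overlap near 20% fits either location.
3. Compare caveolae inside and outside 100–150 nm from clathrin edges. Vary this cutoff, because it is unvalidated.
4. Require distant caveolae to score above chance and a parallel dynamin2 reference, because that clathrin-associated protein reveals misleading overlap.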